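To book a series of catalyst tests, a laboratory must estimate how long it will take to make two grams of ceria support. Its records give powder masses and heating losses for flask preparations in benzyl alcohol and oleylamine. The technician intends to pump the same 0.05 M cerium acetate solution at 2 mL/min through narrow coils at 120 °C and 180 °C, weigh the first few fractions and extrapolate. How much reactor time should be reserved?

Collected mass grows in proportion to time only while the channel stays open, and this precursor alone clogs it. Something must keep the solids moving. Water vaporizes at these temperatures while the reaction medium stays liquid, so steam can apparently push the reacting droplets through. Therefore, add water at 1.5 mL/min through an unheated tee and let it boil, unpressurized, discharging into a vented, shielded receiver in a hood.

Then time equals target mass divided by (powder rate × oxide fraction). Reserve roughly three hours, checking successive fractions because long-term fouling is uncharacterized.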